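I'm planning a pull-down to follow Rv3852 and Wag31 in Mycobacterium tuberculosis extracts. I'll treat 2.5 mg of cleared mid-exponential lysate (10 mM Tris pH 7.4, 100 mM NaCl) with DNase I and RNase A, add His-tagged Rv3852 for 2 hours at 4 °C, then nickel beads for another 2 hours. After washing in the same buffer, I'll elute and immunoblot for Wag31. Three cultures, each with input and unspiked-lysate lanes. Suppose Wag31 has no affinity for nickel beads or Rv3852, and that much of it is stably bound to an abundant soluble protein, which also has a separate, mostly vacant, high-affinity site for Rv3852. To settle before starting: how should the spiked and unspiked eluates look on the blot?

Follow Wag31 through the tube. Much of it sits on the abundant protein, whose separate Rv3852 site is mostly free. Tagged Rv3852 can therefore bind without displacing Wag31, and the beads will collect the three-part complex. Stable, high-affinity contacts should survive washing in 100 mM NaCl at pH 7.4.

The nucleases might seem to exclude indirect capture, but they only remove nucleic acid bridges. DNase I may work poorly without added magnesium and calcium, but a protein bridge survives either way.

The beads deserve a thought because, without imidazole, nickel also captures native histidine-rich proteins, such as mycobacterial GroEL1. If the bridging protein bound nickel well, Wag31 would appear in both eluates. Nothing you have specified suggests that it does, and ordinary stickiness should give only a faint background, which your unspiked lane will reveal.

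The bridge's abundance could also dilute the signal, since some bait will bind copies carrying no Wag31. Losing the band would require scarce bait and very few loaded copies. With 2.5 mg of lysate, much of the Wag31 in complex and immunoblot detection, that seems unlikely.

Expect a clear Wag31 band in the spiked eluates from all three cultures, little or none in the unspiked eluates, and comparable bands in the inputs. This would look just like direct binding even though the two proteins have no affinity for each other, so describe it as association in lysate. Testing direct contact would take the two purified proteins.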